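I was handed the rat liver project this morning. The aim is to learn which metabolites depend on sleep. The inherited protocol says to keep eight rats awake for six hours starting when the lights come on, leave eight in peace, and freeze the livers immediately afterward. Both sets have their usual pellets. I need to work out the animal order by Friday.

Liver responds quickly to food supply, and having pellets available doesn't mean my rats will cover the cost of staying awake. Mice can end up about 5% lighter this way. That evidence is narrow and labs disagree, so I need a rat pilot before ordering.

I'll weigh each rat at harvest time on two ordinary days, then subtract that mean from its weight after treatment. I'll also measure food eaten in both groups, recovering the crumbs.

If the wakeful rats eat more, I'll match rations or empty everyone's hoppers. They could still be running short, so the weights matter regardless.

If they get lighter, pair-feeding won't settle it, because a sleeping rat needs less fuel. I'll add undisturbed rats with water but no food for those six hours, tune the restriction until the losses match, and record whether they actually sleep. All three groups get harvested at the same circadian time, without refeeding.

My best candidates will be metabolites that separate deprived rats from both other groups. I'll assay corticosterone too, since handling stress remains uncontrolled.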